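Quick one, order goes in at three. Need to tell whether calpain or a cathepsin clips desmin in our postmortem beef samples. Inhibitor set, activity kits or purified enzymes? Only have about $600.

Buy inhibitors, because kits only show what is active and purified enzymes only show what can cut desmin. Calpain-1 is the likely culprit.

1. Order calpastatin peptide for calpain, CA-074 for cathepsin B, pepstatin A for cathepsin D and E-64 for cysteine proteases generally. Drop CA-074 if you're over budget or still need a desmin antibody.
2. Incubate homogenate from the freshest muscle available with about 10 µM of each separately, alongside vehicle and 10 mM EGTA controls, at pH 5.6 and 6.5.
3. Blot for desmin after 0, 1, 3 and 7 days at 4 °C.

Protection by calpastatin and EGTA indicates calpain, whereas protection only by the others points to a cathepsin. Skip ALLN, calpeptin and MDL-28170, which inhibit both calpains and cathepsins.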